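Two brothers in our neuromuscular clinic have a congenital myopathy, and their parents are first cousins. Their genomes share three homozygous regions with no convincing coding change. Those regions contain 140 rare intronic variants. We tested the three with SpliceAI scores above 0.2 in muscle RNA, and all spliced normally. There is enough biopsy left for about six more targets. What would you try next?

Go back to all 140, including those scoring zero. SpliceAI can overlook a broken branchpoint entirely, so working down its ranking may never reach the cause.

First, overlay predicted and experimentally mapped branchpoints, retaining substitutions or deletions at each site or its two upstream bases. Prioritize loss of the whole motif, the branchpoint or position −2, especially in introns with just one site. Second, find changes that introduce even a weak acceptor dinucleotide between the branchpoint and the existing acceptor. Reserve biopsy RNA for both sets, letting fit with the myopathy decide how much.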